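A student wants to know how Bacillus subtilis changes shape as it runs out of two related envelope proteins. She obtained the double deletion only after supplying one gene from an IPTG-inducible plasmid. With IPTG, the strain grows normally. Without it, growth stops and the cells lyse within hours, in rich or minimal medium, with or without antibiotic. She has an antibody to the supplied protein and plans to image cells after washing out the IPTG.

A deletion is recovered only if recombination produces it, the cell survives, and its descendants grow well enough to be picked. Roughly,

recovery = chance of the right crossover × survival × relative outgrowth.

Any small factor makes the product small, so failed construction alone cannot establish that survival is zero. When that failure is the only evidence, one should try curing the plasmid and sequencing the strain before and after, since the finished mutant may live without it.

Here, survival has been observed separately. Removing IPTG from an established strain involves no crossover and no competition with wild type, yet the cells lyse. Uninduced cells have whatever protein the promoter leaks, and cured cells would have none. If the leak cannot sustain them, curing offers no route to a healthy null.

It follows that her planned depletion is right. She should wash the cells, split them into medium with and without IPTG, and sample for images, optical density and immunoblots until lysis begins. She should report shape against residual protein and call the cells depleted.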